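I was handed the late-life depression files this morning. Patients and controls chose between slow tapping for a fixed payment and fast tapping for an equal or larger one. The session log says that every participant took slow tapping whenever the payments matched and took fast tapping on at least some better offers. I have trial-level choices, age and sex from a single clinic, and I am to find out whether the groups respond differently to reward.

The natural first move is a mixed logistic regression on everyone. Is there any reason for me to hold back?

There would be if some people tapped fast on every trial, even for no extra money. When more patients than controls do that, the pooled curve can exaggerate patients' low-reward effort and bury a high-reward deficit in the rest. I would then count those people by group and report fits with and without them. The pattern turns up in some labs and not others, so anyone with such data should check their own records.

Mine show that everybody chose slow at equal pay, which rules out always-hard responding. Everybody also chose fast sometimes, which rules out always-easy responding. I can keep them all.

I will fit group, reward, their interaction, age and sex, with participant intercepts and slopes. One clinic means no site term. After routine diagnostics, I will report group contrasts with confidence intervals at each payment and for high minus low, noting that all participants used both options.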